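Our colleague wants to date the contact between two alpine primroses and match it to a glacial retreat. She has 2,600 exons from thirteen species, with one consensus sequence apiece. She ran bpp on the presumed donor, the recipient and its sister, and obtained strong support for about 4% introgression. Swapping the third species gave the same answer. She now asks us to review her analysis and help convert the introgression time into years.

The date means something only if the event is real, and that is not yet established. With single sequences, decisive support for a few percent of introgression can come and go with the species included and the other gene flow modelled. Agreement among triplets or with summary tests is no protection, and simulating under the triplet model cannot reveal what it omits.

1. Start thirteen-species runs on a fixed tree now. Split the loci into random halves for economy and replication. Time a pilot, and expect days per run.
2. Find the major gene flow elsewhere, including between ancestors and between sisters, whose exchanges triplet summary tests cannot see. Fit both directions with `thetamodel = linked-msci`. If an event's time sticks at a divergence, try the adjoining branch, then both placements together.
3. While waiting, keep the triplet results and add sets of about five species containing lineages involved in those major events.
4. Fit the intermediate and complete sets both with and without the major events. This comparison matters most.
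5. Give the introgression probability φ a uniform prior. For each direction, calculate B ≈ ε/Posterior(φ<ε) with ε=0.01, then 0.001. B>100 supports the event, and B≤0.01 rejects it.
6. Tabulate φ, its interval and B for every species set, model and half.

She should convert the time into years only if support persists, including with all thirteen species. If verdicts conflict, she should call the contact unresolved and leave out the glacial interpretation. The full run does not automatically win.

This behaviour is known from one event of unknown true status, so her table is the check for primroses. Chimeric consensus sequences and poorly estimated population sizes are suspected causes, so she should inspect the donor's and recipient's θ intervals. Phased sequences and more individuals, especially of the recipient, may help, though that remedy is untested.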